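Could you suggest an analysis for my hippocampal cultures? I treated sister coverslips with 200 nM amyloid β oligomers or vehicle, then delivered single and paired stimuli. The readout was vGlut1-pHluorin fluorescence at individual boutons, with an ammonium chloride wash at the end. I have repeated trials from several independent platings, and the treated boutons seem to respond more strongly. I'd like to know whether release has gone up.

Your usual comparison will work. Trouble arises when release under amyloid is inferred from paired AMPA responses, where receptor desensitization might hide a change. That explanation is unreplicated, and desensitization findings vary between labs, so people using those responses need an imaging check. Your signal already reports vesicle fusion independently of postsynaptic receptors.

Subtract background, normalize each single-stimulus response to its ammonium chloride signal, and average within coverslips. Then compare treatments, accounting for plating. A reliably larger response supports increased release at this dose in your cultures.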